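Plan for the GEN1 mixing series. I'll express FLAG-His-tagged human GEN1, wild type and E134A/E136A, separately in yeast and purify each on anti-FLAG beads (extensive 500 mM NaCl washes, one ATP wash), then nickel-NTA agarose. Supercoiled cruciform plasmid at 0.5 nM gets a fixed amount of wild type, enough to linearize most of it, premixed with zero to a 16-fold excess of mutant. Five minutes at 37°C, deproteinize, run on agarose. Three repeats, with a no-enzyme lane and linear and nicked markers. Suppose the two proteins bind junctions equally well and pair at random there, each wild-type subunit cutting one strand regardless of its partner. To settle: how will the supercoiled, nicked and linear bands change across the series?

The useful feature of this substrate is that one nick releases the supercoiling that holds the cruciform out. The junction is then reabsorbed, so a single cut is trapped as a nicked circle, while linearization needs both cuts within one encounter. With r mutant subunits per wild type, random pairing gives wild-type, mixed and mutant dimers in the ratio 1:2r:r².

One thing besides dimer composition changes across your lanes: the amount of anything that copurifies with the mutant. A yeast nicking activity would rise with it and would not cancel against your wild-type or no-enzyme lane. However, it would have to survive two different affinity steps plus salt and ATP washes, then nick a substantial share of the plasmid in five minutes. That is unlikely. A mutant-only lane at the top dose would check it cheaply, and contamination would tend to keep increasing nicking where competition predicts a decline.

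Total GEN1 also rises, so occupancy and exchange matter. If inactive dimers dissociate during the incubation, the plasmid gets another chance to be cut. Several rounds could substantially reduce the surviving supercoiled fraction and move the nicking peak to higher ratios, but would leave the shift from linear to nicked product intact.

Expect linear DNA to fall steadily, nicked DNA to rise and then decline, and supercoiled DNA to return as mutant dimers occupy the junctions. For one encounter per plasmid, rough linear, nicked and supercoiled percentages are 25, 50 and 25 at equal amounts; 4, 32 and 64 at fourfold excess; and under 1, 11 and 89 at 16-fold. With exchange, the nicked peak will be later and broader, and supercoiled recovery less complete. Any plasmid lacking an extruded cruciform will remain supercoiled throughout.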